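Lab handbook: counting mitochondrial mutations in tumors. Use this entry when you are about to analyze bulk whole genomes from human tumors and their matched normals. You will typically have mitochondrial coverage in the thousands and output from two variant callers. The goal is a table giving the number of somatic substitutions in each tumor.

1. Keep tumor-specific calls shared by both callers and supported on both strands, to remove inherited and weakly supported variants.
2. Count only those above 5% heteroplasmy (mutant read fraction). Even with deep coverage and step 1, a 1% cutoff can admit excess T>G calls, which are suspected artifacts.
3. Before going lower, compare strand-specific spectra at 1–5% and above 5%, with the control region separate, to expose extra T>G or lost strand bias. Lower the cutoff only if they match, confirming key calls in an independent library.
4. Report the cutoff, since real mutations below it go uncounted.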